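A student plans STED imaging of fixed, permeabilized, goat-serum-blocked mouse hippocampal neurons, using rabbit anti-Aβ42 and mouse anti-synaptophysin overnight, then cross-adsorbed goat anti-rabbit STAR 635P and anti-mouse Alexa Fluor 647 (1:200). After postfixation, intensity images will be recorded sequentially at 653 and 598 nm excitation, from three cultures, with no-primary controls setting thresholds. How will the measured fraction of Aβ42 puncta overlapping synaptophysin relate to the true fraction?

At first sight, the measured fraction should track the true one. The primaries come from different species, the secondaries are cross-adsorbed, and STED resolves structures that confocal imaging would merge. Sequential excitation also seems to give each label its own channel.

False overlap could still arise if a secondary bound the wrong primary or if one dye appeared in both channels. Cross-adsorption makes the first a minor concern, but the second depends on the spectra. STAR 635P absorbs maximally near 635 nm and emits near 655 nm, while Alexa Fluor 647 absorbs near 650 nm and emits near 670 nm. The 653 nm line excites both strongly, the 598 nm line excites both more weakly, and their emission overlaps heavily. Switching lasers therefore gives two similar pictures of both labels together.

An Aβ42 punctum far from any synapse will appear in both channels, as will a synaptophysin punctum containing no Aβ42. No-primary controls cannot reveal this because they lack the specific staining that causes it, and all three cultures will repeat the error.

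The measured fraction will therefore be greatly inflated, probably approaching complete overlap for bright puncta, whatever the true value. The student should replace Alexa Fluor 647 with an orange-red dye such as Alexa Fluor 594, which also works with 775 nm depletion, and check both channels using singly stained samples.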